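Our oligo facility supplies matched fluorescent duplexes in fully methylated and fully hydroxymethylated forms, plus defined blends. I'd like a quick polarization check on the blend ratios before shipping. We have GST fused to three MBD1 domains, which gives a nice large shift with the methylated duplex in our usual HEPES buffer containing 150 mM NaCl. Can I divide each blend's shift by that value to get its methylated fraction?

No, because that assumes the hydroxymethylated duplex stays unbound. In your buffer, the triple-domain protein has almost no methylation preference, so every blend could appear fully methylated. The likely cause is electrostatic attraction to any DNA, which more salt screens out.

For your pair, try 300 mM NaCl, 0.5 µM protein and 10–20 nM total duplex in 20 mM HEPES, pH 7.4. Distinguishing fully methylated from hemimethylated material calls for more of both, starting at 400 mM and 1.5 µM.

These recipes come from a single sequence, and reports from other groups vary, so validate them in house. Measure binding curves for both pure duplexes out to several micromolar protein, covering 150 through at least 400 mM NaCl. Pick a buffer where the ratio of dissociation constants is large and the methylated duplex still gets close to saturation. Set protein near √(Kweak × Ktight). I wouldn't substitute carrier DNA for salt, as that remains untested.

Finally, incubate known blends spanning 0–100% methylated DNA for 10–15 minutes. If their response is linear, read your shipments against that line.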